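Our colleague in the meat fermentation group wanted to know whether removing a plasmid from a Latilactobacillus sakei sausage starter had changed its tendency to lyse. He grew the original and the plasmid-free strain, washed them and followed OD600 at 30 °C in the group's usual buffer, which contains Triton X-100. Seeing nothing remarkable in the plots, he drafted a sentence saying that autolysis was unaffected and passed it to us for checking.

The sentence claims more than he tested. Triton permeabilizes the membranes of both strains, so an effect of the plasmid that works through the membrane could have vanished in his buffer. The most valuable missing measurement is lysis in warmer buffer with no detergent. Removing Triton while staying at 30 °C risks so little lysis that agreement between strains would mean almost nothing.

Because this species grows well near 30 °C, we suggest 37 °C as the higher temperature. He should start at least three independent cultures per strain and harvest at an OD600 of around 0.6, centrifuging for 15 minutes at 5,000 × g and 4 °C. After one wash in 50 mM potassium phosphate, pH 7.0, the cells go back into the same buffer at an OD600 of around 0.7.

Each suspension then supplies a 30 °C plate and a 37 °C plate, both carrying wells with no detergent and wells with 0.05% Triton. Should capacity be tight, heat-killed controls can go, but both 37 °C treatments must stay. Readings are due every 15 minutes, with more time allowed if the suspensions remain cloudy.

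Percentage lysis is 100 × (1 − ODt/OD0), where ODt and OD0 are the blank-corrected values at time t and at the start. He should set the strains side by side within each treatment, measure any separation against the scatter between cultures, and confirm it on a different day. Either strain might be the faster one.

If they separate only without Triton, and give matching halos on killed Micrococcus agar, a membrane-related change is plausible, though unproven. Separation in Triton too would favour a change in the wall or its hydrolases. He should put the plasmid back before crediting it, since curing can bring other mutations.

This approach rests on one Lactococcus lineage, so he should assume no particular effect size in his species. Any claim about sausage needs testing in sausage.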